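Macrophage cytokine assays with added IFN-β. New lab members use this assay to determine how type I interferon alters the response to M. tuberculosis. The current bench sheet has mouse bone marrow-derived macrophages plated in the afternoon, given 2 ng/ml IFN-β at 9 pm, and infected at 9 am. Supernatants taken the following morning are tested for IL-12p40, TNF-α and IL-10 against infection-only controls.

The twelve-hour gap before infection matters, because it can turn suppression into enhancement.

1. Predict higher IL-12p40 and TNF-α on this schedule. IL-10 also rises, so it cannot indicate their direction.
2. Include wells dosed at infection, where both should fall. Evidence for reversal is limited, so confirm it within each experiment.
3. Infect and harvest together, with consistent washes, to isolate timing.
4. Report treated-to-control ratios separately for each schedule, because pooling hides opposing effects.
5. Test receptor knockouts separately, since losing endogenous signaling need not mirror adding cytokine.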